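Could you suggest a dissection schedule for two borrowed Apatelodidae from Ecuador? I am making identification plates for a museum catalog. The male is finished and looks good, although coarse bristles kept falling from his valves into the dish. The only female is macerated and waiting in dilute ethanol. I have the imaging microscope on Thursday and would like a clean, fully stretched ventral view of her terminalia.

Leave her unstretched and unbrushed until you have the camera. Your male sheds setae, and in Mimallonidae similar setae can lodge in pouches beside the female's papillae anales. Stretching can push most of them out, so a tidy preparation may conceal what she carried. The evidence is slight and may not apply to your family, but paired images will let you check.

1. Photograph his fallen bristles, and keep his tools and dishes away from her.
2. Most importantly, make plate-quality focus stacks of her submerged, retracted tip from above and below. Record any filled pockets, using the animal's left and right.
3. Ease the soft segments out with a brush, putting whatever emerges from each side into its own labeled vial.
4. Retake those views and see what has moved.
5. Compare the length, thickness and shape of recovered setae with those of both moths. A match to his suggests transfer, whereas sockets inside a pocket suggest they grew there.

Then clean, stain and shoot your plate. If neither pouches nor lodged material appeared, routine preparation is all she needs.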